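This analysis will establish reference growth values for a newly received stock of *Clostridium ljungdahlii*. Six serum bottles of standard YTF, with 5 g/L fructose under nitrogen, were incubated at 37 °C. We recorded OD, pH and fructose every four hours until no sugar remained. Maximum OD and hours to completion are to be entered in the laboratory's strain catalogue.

Catalogue entries will await an iron check, because unsupplemented YTF can roughly double this organism's batch time and lower its yield despite complete sugar use. We will calculate fructose consumption rates for each interval, since sealed cultures may refix CO₂. A sustained plateau before depletion will count as possible nutrient shortage, even if pH is falling. Paired bottles sharing an inoculum will receive either no supplement or 8 mg/L ammonium iron(II) sulfate hexahydrate. That dose is less certain for sealed bottles, so we will adopt the supplemented values only after confirming that consumption accelerates until depletion.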